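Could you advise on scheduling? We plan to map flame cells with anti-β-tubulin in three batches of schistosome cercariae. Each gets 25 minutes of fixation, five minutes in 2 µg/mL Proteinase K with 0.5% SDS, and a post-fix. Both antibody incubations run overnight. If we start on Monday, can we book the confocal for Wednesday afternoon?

Your timetable depends on whether the digestion needs a pilot, since anything that eats a path into a specimen may also consume the target. That requires a susceptible target, and cercarial nerves are one. Protease often abolishes their tubulin labeling and impairs synapsin staining, which instead needs 2 hours in 4% formaldehyde and 20 minutes in 1% SDS in PBS, without enzyme.

You are mapping flame cells, however, whose cilia stay bright under exactly your conditions. Digest on Monday, post-fix for 10 minutes in 4% formaldehyde, block and add primary antibody. Wash and add secondary on Tuesday, wash again on Wednesday morning, and book that afternoon.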